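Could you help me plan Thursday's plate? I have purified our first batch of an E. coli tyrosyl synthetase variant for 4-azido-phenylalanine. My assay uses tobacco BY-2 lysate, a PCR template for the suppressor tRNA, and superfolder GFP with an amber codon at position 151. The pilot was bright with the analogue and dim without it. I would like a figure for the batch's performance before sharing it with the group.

A quick calculation from your pilot would credit your batch with GFP that the lysate may make unaided. BY-2 enzymes appear to load this azide onto the suppressor tRNA, so inactive preparations can also give bright and dim wells. The mechanism is unconfirmed, and you need to measure the effect in your own lysate.

1. Prepare replicate complete reactions (C), starting with 5 mM analogue, 50 nM tRNA template and 1–5 µM purified synthetase.
2. Most importantly, prepare matching reactions that omit only the synthetase (H).
3. Include analogue-free wells, template-free blanks and GFP without the amber codon (R).
4. Subtract the blank everywhere. Report C/R as total suppression, H/R as host-only suppression and (C − H)/R as the improvement your batch provides.

Share the batch as working only if C repeatedly beats H. A flat dose response could mean inactive or masked enzyme, so do not assume saturation. Should both sit near R, cut the analogue or tRNA template and titrate again from zero. Click labeling can then confirm the azide, although it cannot tell you which enzyme loaded it.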